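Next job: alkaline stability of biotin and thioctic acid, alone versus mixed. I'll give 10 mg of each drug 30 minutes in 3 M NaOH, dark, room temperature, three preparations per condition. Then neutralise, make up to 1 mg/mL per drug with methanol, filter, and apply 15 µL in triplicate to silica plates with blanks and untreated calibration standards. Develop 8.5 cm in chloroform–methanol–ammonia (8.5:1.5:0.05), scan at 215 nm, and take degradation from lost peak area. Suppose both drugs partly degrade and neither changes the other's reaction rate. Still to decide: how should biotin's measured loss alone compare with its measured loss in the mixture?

Your two biotin samples share a calibration, so what matters is any error that affects one more than the other. A biotin breakdown product that travelled with biotin and absorbed at 215 nm would hide some loss. With the reaction rate unchanged, however, it would form equally in both and cancel from the comparison.

Thioctic acid products would not cancel, because only the mixture contains them. Biotin absorbs weakly, so an overlapping product could matter: a signal worth 5% of the untreated biotin peak would hide about five percentage points of loss. But it would have to land within biotin's particular band, and nothing you describe places it there. Your stressed thioctic acid alone already tests this, provided you scan that lane at biotin's Rf.

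The treated samples also contain salt from neutralisation, which the standards lack and which could distort the bands. With equal NaOH and final volumes, that effect is shared by both samples. The second drug adds only about 0.05 mmol of acid against 3 mmol of hydroxide per millilitre, so it barely changes either the base available or the salt load.

You should expect biotin's measured loss to be about the same alone and mixed, although agreement would not prove that either equals the true loss. Keep the volumes matched and look at the thioctic acid lane. If it does show a peak at biotin's position, the mixture will understate the loss, and you will need to adjust the separation.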